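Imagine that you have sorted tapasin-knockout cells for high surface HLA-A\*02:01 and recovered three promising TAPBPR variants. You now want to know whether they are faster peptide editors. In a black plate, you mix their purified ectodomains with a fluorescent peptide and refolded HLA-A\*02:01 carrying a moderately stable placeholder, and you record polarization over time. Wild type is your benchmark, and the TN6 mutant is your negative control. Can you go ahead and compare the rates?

Yes, you can. Think about when TN6 lets us down. If you overexpress it in those knockout cells with its native transmembrane domain and tail, it brings HLA-A2 back to the surface quite effectively. The likely explanation, though it is an inference, is that it still chaperones partly folded molecules inside the cell. To make cellular rescue report on editing, you need an anchor that takes TAPBPR to the surface.

Now look at what is in your wells. The MHC-I was folded before TAPBPR ever met it. Nothing is being synthesized or trafficked, and you are watching peptide loading directly. Binding to folded MHC-I is exactly what TN6 lacks, so it is the right control.

Carry on with the ordinary analysis. Include a well without TAPBPR to show spontaneous exchange, and expect TN6 to lie close to it. Fit a single exponential at each TAPBPR concentration, plot apparent rate against concentration, and take the slope. Divide each variant's slope by the wild-type slope, and you have its fold change in exchange activity.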